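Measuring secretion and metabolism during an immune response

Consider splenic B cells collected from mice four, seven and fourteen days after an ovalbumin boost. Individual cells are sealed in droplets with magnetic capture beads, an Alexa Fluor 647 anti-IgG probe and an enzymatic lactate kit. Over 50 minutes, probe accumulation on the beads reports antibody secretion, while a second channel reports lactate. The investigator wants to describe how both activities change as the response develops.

A sealed droplet retains its dye but need not retain its fluorescence. In the presence of lactate kit, some B cells extinguish the probe, apparently through oxidation, so occupied droplets divide into steady and declining traces. Expect anywhere from a tenth to over half to decline, depending on immunization and timing. Cell-free standards miss this because both cells and kit are required.

Qualification therefore uses four preparations and must include the most activated cells. The first two form the essential comparison.

1. Cells with beads and probe alone establish reference fading and secretion.
2. The same cells with the complete mix reveal interference, with neighboring empty droplets controlling for photobleaching.
3. Cells pretreated for 30 minutes with about 10 mM N-acetylcysteine, also included in the complete mix, test for oxidation. This preparation is only diagnostic, as the scavenger may affect physiology and lactate detection.
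4. Cell-free complete mix with added lactate tests the enzyme reaction itself.

Acquire images about every ten minutes throughout. Before estimating secretion, measure whole-droplet intensity, I, because the bead-to-droplet ratio can mask dye destruction. For every occupied droplet, calculate:

Loss (%) = 100 × (first I − lowest subsequent I) / first I.

Set the threshold at the median plus three standard deviations of occupied droplets in the first preparation. Examine droplets exceeding it for tracking and stitching faults, and verify that the scavenger restores baseline flagging.

Report the flagged fraction for each day, treating those cells' IgG as unmeasurable rather than zero. Their removal shifts the sample toward lower lactate release and, less certainly, higher IgG secretion. Estimate selection bias by comparing the remaining secretor frequency and rates with the kit-free preparation, which should supply population IgG results whenever fading is widespread.

NADPH oxidase is an unproven explanation that requires inhibitor or knockout confirmation. Other dyes, kits and cell types may be unaffected, but each substitution needs live-cell qualification.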